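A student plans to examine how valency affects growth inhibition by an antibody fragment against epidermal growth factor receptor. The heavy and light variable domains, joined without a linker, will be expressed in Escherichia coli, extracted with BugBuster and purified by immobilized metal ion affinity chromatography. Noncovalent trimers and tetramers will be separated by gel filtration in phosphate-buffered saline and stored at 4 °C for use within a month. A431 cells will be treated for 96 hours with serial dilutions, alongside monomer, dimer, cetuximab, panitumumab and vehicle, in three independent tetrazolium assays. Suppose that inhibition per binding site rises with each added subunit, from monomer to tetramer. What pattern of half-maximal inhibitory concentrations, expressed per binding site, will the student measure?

I start from the fact that dose-response comparisons assume a molecule keeps its identity, as a disulfide-linked IgG does. These multimers are noncovalent, so could they rearrange in the refrigerator or on dilution? To erase the ranking, much of each fraction would have to convert. But without a linker, each variable domain must pair with a partner on another chain, and releasing a subunit means breaking two substantial interfaces. Such assemblies are usually kinetically trapped, especially at 4 °C. Four days at 37 °C is a harder test, but modest exchange would only narrow the gaps. Repeating gel filtration on an aged aliquot would confirm this cheaply.

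The tetrazolium assay also assumes that nothing else in the preparation harms cells. BugBuster contains detergent, but affinity column washes, gel filtration and dilution should leave far too little to matter.

Finally, I wonder whether the abundant receptors on A431 cells could deplete the antibody. A few thousand cells with about two million receptors each in 100 μl give roughly 0.1 to 0.2 nM, which would compress differences only at subnanomolar potency.

I therefore expect the half-maximal inhibitory concentration per binding site to fall in the order monomer, dimer, trimer, tetramer, with the monomer possibly too weak to yield a value. Per molecule, the differences will be larger still. Cetuximab and panitumumab should be potent, but valency alone cannot place them in that series.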